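In the slow-growing bacterium Treponema pallidum, strain SS14, droplet digital PCR (ddPCR) reads a single-copy insert near the replication origin about one-third to two-thirds too high when the reference is the distant gene tp0574. This happens in culture and in rabbit infection, and the native locus in cultured wild type also reads high. Trusting just any single-copy reference could therefore make you mistake one clean insertion for a duplication or retained plasmid.

The likely explanation is that partly replicated chromosomes carry extra copies of sequences near the origin, even at doubling times over a day. Alternatively, the tp0574 assay may undercount.

Either way, measure insert copy number against a neighboring gene. At this site, using dnaA, less than 10 kb away, removes most of the insert's excess, although a known single copy can still read about a fifth above or below 1.

1. Choose a nearby single-copy gene that is absent from the vector, including its homology arms. Treat 10 kb as a guide rather than a tested limit.
2. Use a restriction enzyme that separates any tandem copies without cutting the amplified targets.
3. For each assay, calculate λ = −ln(negative droplets/total droplets). At equal DNA input, copy number is λ_insert/λ_neighbor.
4. Set your single-copy range by measuring the native insertion site against that neighbor in replicate wild-type samples, harvested like your experimental samples.
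5. If the insert reproducibly exceeds that range, look for extra copies. Whatever the ratio, test for vector backbone and confirm the structure by whole-locus PCR or sequencing.

To check a distant reference, measure the neighbor against it in both wild-type and engineered samples. If the ratios are near 1, keep it for those conditions. Otherwise, use the neighbor. If the wild-type site-to-neighbor ratio is clearly off, test the assays on a template carrying their targets in equal numbers. A ratio that stays off points to an assay problem, while a ratio of 1 points to the sample.

Whether the same excess occurs at other sites, in other strains or species, or with quantitative PCR isn't established. When designing a new copy-number assay in growing bacteria, choose a neighboring reference from the start. For an existing assay with a distant reference, run the check instead of assuming that slow growth protects you or borrowing a correction factor.

In SS14, a distant reference remains fine for calling a gene present or absent, and one target suffices for detecting many-fold changes in growth. An error under twofold cannot reverse those results. When you must distinguish one copy from two, use a neighboring gene and a wild-type baseline.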